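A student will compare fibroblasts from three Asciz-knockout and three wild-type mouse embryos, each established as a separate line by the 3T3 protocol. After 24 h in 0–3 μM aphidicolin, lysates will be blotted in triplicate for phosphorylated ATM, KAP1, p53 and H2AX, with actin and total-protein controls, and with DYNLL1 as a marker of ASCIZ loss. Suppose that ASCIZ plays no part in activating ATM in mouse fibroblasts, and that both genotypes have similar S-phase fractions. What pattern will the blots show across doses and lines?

Aphidicolin inhibits replicative DNA polymerases and stalls forks. This activates ATR first, but over 24 hours some forks collapse into breaks and activate ATM as well. With similar S-phase fractions, the two genotypes expose a similar share of cells to this stress, and if ASCIZ has no role in ATM activation, they should respond alike.

One thing to weigh is that 3T3 immortalisation usually selects for p53 mutation or loss of p19ARF, independently in each line. A line with stabilised mutant p53 may give a strong phospho-p53 band even untreated, while one that has lost p53 will give none. This can make the p53 blot uneven, but ATM, KAP1 and H2AX phosphorylation do not require p53, and three independent lines per genotype help to separate individual quirks from a genotype effect.

ASCIZ is a transcription factor for Dynll1, so that marker will distinguish the genotypes regardless of treatment.

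The blots should therefore show phospho-ATM, phospho-KAP1 and γH2AX low in untreated cells and rising with dose, perhaps levelling off near 3 μM, to a similar extent in knockout and wild-type lines. Phospho-p53 should also rise where p53 is retained, with more scatter between lines. Actin and total protein will be even. The only consistent genotype difference will be DYNLL1, which will be greatly reduced in all three knockout lines at every dose.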